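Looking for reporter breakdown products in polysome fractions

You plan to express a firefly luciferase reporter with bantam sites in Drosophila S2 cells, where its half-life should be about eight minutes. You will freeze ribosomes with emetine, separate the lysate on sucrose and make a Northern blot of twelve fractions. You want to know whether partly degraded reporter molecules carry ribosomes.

**What can go wrong:** With emetine alone, these fragments are faint, and a normal exposure can miss them. They become prominent when transcription is briefly stopped first.

**What to do:** The following timing is workable, though not proven best.

1. Give 5 µg/mL actinomycin D for ten minutes, roughly one half-life. This leaves the bulk S2 polysome profile unchanged.
2. Add 100 µg/mL emetine for another ten minutes, then harvest and fractionate. Expect a weaker full-length band.
3. Probe the 5′ and 3′ parts of the coding region separately. Fragments missing their 5′ ends show only with the 3′ probe.
4. Process a reporter with mutated bantam sites alongside. It should give far fewer fragments.

**How to interpret it:** Fragments probably gain share once new transcripts stop arriving, but how much signal forms during the emetine incubation is unsettled. If bands vanish when emetine is added only at rapid, cold lysis, with polysomes intact, the incubation could be creating or preserving them. In that case, report them as emetine-dependent.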